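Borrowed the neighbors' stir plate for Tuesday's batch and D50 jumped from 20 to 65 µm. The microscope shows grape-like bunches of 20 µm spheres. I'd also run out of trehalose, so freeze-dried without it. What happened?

Your spheres almost certainly aggregated during freeze-drying because the trehalose was missing. They are still 20 µm individually, so the borrowed plate made the right droplets, and the sizer is reading each bunch as one particle. Growing ice crystals pack the spheres together, and without a sugar glass between them they can stick or fuse.

To rescue Tuesday's batch, suspend a little in water with about 0.1% Tween 20 or 80, sonicate in a cool bath for one to two minutes and measure again. If D50 returns to about 20 µm, the material may be usable, though check release if it carries a drug. If the bunches persist with solid necks between spheres, remake it, since adding trehalose now won't separate them.

Next time, restore your usual trehalose level. If it hasn't arrived, sucrose at the same concentration, typically 2 to 5% w/v, is a good substitute. Keep the product below about -32 °C during primary drying to avoid collapse.

Size a drop of that batch just before freezing, too. A reading of 20 µm clears everything upstream, while bunches at that stage would call for longer hardening or gentler centrifugation.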